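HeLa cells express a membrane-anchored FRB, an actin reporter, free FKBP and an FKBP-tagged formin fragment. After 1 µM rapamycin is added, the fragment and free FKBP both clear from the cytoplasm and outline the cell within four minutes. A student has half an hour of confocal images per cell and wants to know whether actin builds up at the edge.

A hasty edge-to-cytoplasm ratio could mistake cytoplasmic dimming for actin gain. The signal depends first on delivery, which requires diffusion to the anchor. When actin retains a protein, delivery stalls and calls for a latrunculin A pulse and washout. This fragment arrives alongside free FKBP, so rapamycin alone is sufficient.

For each frame, calculate R = M/C, where M is mean actin intensity in the outer 1 µm and C is the cytoplasmic mean. Because either term can change R, plot both separately, and compare with cells given no rapamycin.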